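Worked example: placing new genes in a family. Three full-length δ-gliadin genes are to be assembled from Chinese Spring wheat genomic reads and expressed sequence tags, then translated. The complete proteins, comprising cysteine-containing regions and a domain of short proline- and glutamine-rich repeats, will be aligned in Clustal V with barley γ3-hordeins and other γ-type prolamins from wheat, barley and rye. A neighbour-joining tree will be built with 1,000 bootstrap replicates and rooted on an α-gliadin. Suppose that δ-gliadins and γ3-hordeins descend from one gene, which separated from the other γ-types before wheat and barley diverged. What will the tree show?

The part I would weigh first is the repetitive domain. It expands and contracts by slippage, so Clustal V may pair repeats that are not homologous, and similar proline and glutamine content can make distant sequences look close. As a rough estimate, these proteins have 300 residues, of which 70 to 130 are repeats, leaving 170 or more that align well around the conserved cysteines.

Now compare the signals. Wheat and barley separated roughly 10 million years ago. If the orthologues differ at something like 15 to 25% of nonrepetitive positions, and the older paralogues at 35 to 45%, the margin is a few dozen residues, far from saturation. To overturn that, the repeats would have to favour one particular wrong partner by a similar amount. Misalignment mostly adds scattered noise, gapped positions contribute little, and related genes tend to share repeat motifs anyway. I would expect altered branch lengths and some shuffling among close relatives, with the main grouping intact. Realigning without the repeats is an easy confirmation.

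The α-gliadin is distant enough that its long branch could shift the root, but it would have to attach inside the δ/γ3 group to break it up, which is unlikely with that margin.

The tree should show the three δ-gliadins clustered together as sister to the barley γ3-hordeins, probably with high bootstrap support. That clade will sit apart from the other wheat, barley and rye γ-types, so δ-gliadins will be closer to barley γ3-hordeins than to wheat's own γ-gliadins.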